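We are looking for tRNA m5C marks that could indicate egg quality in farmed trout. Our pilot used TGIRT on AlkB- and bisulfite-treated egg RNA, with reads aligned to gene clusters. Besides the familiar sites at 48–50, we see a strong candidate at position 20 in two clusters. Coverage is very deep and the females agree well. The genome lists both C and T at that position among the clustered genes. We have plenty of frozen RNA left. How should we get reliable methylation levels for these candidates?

First establish whether the signal comes from cytosine at all. Uridine at position 20 is often modified to acp3U, which AlkB does not remove. TGIRT frequently puts G opposite it, producing a C in the read. Your T genes could thus generate the entire signal, and neither depth nor agreement between females would reveal that.

1. Divide each RNA sample into untreated, AlkB-only and AlkB-plus-bisulfite portions, and prepare the libraries under matching conditions.

2. Tabulate the encoded base for every expressed member at each candidate site, and flag those with both C and T. Sites where all expressed members have C are free of this problem.

3. Assign reads to members through differences elsewhere in the molecule. Never use position 20, since miscopied U would be assigned to a C gene. Estimate f, the share of C-encoding transcripts, from the AlkB-only library.

4. In that library, measure e, the rate at which U-encoding members read as C. It varies with enzyme and conditions, so do not borrow a value. Compare with untreated RNA: mismatches surviving AlkB suggest acp3U, whereas mismatches at C that disappear suggest m3C. Both can occur in one cluster. If members cannot be separated, look for the AlkB-resistant signature in clusters with only U20.

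5. Compare bisulfite retention with the model C/(C+T) ≈ f·m + (1−f)·e, where m is the conversion-resistant fraction of C transcripts. Call m5C only if retention clearly exceeds (1−f)·e or persists in independently assigned C reads. Then estimate m as [retention − (1−f)·e]/f. Dividing by f without subtracting would enlarge the artefact.

6. Judge plausibility. Established positions include 34, 38, 48–50 and 72. Runs of retained C in other stem positions suggest incomplete conversion, and 5′ retention can result from trimming leading Ts.

If the candidates fail, drop them from your marker panel and state that the retention most likely reflects misincorporation at a modified uridine and was not interpreted as m5C. The acp3U identity remains an inference until confirmed independently, for example by mass spectrometry.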